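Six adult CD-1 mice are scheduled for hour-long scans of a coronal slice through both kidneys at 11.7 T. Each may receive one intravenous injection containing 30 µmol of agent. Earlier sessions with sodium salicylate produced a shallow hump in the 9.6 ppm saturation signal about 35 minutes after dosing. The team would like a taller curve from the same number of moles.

The signal counts salicylate present in the kidney, whatever was originally injected. A precursor with conversion rate k is converted by the fraction 1 − exp(−kt). Aspirin's half-life is minutes, so by t = 35 minutes this fraction approaches one. Its initial invisibility therefore drops out, leaving distribution as the likely determinant of peak height. Accordingly, give 100 µL of fresh 300 mM aspirin DL-lysine, tolerability permitting. Anticipate a curve about three times taller, peaking at a similar time. That multiple is provisional, so retain salicylate-injected controls.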